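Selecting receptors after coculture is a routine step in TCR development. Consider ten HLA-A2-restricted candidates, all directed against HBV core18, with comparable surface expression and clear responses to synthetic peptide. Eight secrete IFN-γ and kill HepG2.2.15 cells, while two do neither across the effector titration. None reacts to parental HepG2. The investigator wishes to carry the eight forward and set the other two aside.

This decision is sound. A negative coculture is ambiguous when no receptor against the epitope recognizes the line, as can happen with envelope S172 on HepG2.2.15. Rejection must then await targets with more antigen and a different cellular origin.

Here, eight receptors of the same specificity respond while ignoring parental cells, which establishes that core18 is presented. The two failures therefore reflect the receptors, and further screening lines are unnecessary. Set those two aside, rank the remainder by function, and confirm the strongest on infected liver cells.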